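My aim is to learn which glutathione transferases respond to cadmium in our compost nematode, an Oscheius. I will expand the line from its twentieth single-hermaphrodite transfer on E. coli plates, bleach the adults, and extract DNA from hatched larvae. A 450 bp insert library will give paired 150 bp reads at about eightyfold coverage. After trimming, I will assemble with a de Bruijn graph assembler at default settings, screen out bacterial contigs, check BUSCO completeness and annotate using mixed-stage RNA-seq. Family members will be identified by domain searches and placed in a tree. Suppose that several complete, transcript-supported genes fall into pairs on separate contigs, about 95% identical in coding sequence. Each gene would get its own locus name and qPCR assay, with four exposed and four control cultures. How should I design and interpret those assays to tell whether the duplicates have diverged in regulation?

Two sequences at 95% identity on separate contigs could be alleles that the assembler failed to merge, in which case I would be naming one gene twice. But selfing halves heterozygosity each generation, and twenty single-hermaphrodite transfers should leave almost none. A balanced region might survive, though hardly as a likely explanation for several pairs. Bleaching, contig screening and transcript support also make bacterial origin implausible, so I am fairly confident these are real duplicates.

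My primers are a more plausible source of trouble, since each pair may also amplify the sister gene. Even slight leakage from an abundant, induced copy could make a scarce, unresponsive one appear to follow it. With about one difference every twenty bases, I should have enough sites to discriminate.

Cadmium could shift my reference genes, but they cancel from the ratio of two copies measured in the same cDNA. It also slows development, and that does not cancel. If one copy is mainly larval, a long exposure could make it look induced simply because the treated worms are developmentally younger.

I will keep the locus names and put the primers' 3′ ends on distinguishing bases, testing each assay on dilutions of both synthetic templates for efficiency and roughly thousandfold discrimination. The eight independent cultures will be synchronised and harvested within one stage, after about four hours of sublethal cadmium or control treatment. For each pair, I will compare the efficiency-corrected log ratio of the copies between treatments, with cultures as replicates and correction for the number of pairs. A shifted ratio supports divergent cadmium responses, while an unequal but constant ratio indicates different baseline expression. An unchanged ratio supports a shared response at this dose and time only if its interval is narrow.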